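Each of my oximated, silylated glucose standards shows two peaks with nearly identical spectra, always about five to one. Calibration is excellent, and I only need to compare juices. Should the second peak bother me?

No, two peaks are exactly what you should get. Oximation opens the sugar ring and produces two geometric isomers of the oxime, E and Z, also called anti and syn. They separate on the column but fragment almost identically, and five to one is typical for glucose. A steady ratio and excellent calibration suggest that the preparation is working well.

You can either sum the two areas or quantify on the larger peak alone, provided you treat standards and samples alike. For juices I'd use the larger one, with the smaller as an identity check. Summing is better if the ratio wanders and both peaks are free of interference.

The thing to check is overlap with other sugars. Fructose also gives two peaks, closer to each other in size and usually just ahead of glucose on a 5% phenyl column, while sucrose forms no oxime and gives one much later peak. Run each once so that you know where they fall. If one juice shows an odd glucose ratio, suspect a coeluting compound, such as sorbitol in apple, pear or cherry juice, or an overloaded main peak. Diluting will cure overload, whereas coelution needs a slower ramp or a more selective ion.

Juices contain so much sugar that you should dilute them well into your calibration range and dry only a small aliquot, with an internal standard such as ribitol added first. Keep the drying gentle, since sucrose can hydrolyze in warm, acidic juice and inflate both glucose and fructose. With that covered, go ahead and compare your juices.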